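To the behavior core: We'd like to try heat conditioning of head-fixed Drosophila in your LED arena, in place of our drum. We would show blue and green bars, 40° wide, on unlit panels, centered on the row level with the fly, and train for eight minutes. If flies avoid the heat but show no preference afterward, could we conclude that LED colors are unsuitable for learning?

Reply: You'd be judging a whole class of stimuli from one location in the visual field. Where a cue appears can affect whether it is remembered, even when it's plainly seen and training looks normal.

Your unlit panels make a black background, and your bars lie on the eye's equator. In a cylinder simulator, that combination can give essentially no color memory despite good heat avoidance. The cause is unknown, so I can only suspect that our arena behaves likewise, but you could end up rejecting LEDs when the fault was the choice of rows.

Please center the bars 20° above the equator, lighting the rows from +10° to +30°, and level every head. We should also run separate groups with centers from −20° to +30°, at 10° intervals. If placement is the obstacle, heat-off preference should emerge in the upper field. Retest the best height in new flies before judging the LEDs.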